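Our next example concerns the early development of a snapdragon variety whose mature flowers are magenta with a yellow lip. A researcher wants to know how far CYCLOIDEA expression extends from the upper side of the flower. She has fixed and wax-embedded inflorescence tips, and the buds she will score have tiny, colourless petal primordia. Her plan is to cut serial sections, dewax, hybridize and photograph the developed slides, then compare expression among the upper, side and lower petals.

Her plan is sound, and she can run it as written.

You may be wondering about photographing the sections before the wax comes off. Think about when that helps. In older snapdragon petals, magenta and yellow can persist through embedding, only to be lost during dewaxing and the treatments that follow. If you are comparing expression with that colour, an image in wax preserves your reference. But her primordia were colourless when collected. They have no pigment pattern to lose. She identifies each petal by its position in the bud, and that will still be evident at the end.

So let us go through the ordinary procedure. She cuts transverse sections through the buds and keeps the ribbons in order. She mounts and dries them, choosing slides that pass through the petal primordia. Then she dewaxes, rehydrates, pretreats and hybridizes with the antisense probe. Comparable sections get a sense probe and the same development time, which tells her what background looks like.

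Once the signal has developed, she takes her photographs. A low-power view should include the stem and the bract, because the upper side of the flower faces the stem and the lower side faces the bract. With those she can name the two upper petals, the two side petals and the single lower one. At higher power she records where signal rises above background in each primordium.

Next she follows that limit through the series. Why bother? A tilted section can miss part of a primordium and make a domain look smaller than it is. Finally, she repeats the scoring in several buds of matching stage, from different plants.

What she can report is the extent of expression relative to the young organs at that stage. Both the organs and the signal are there on the finished slide, so one round of photography answers her question.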